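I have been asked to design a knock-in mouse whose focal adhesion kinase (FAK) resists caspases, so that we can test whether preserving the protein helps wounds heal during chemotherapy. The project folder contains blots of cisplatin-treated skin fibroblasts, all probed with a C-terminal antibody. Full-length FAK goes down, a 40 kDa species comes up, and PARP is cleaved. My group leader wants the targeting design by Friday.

The whole mouse depends on that species being cut from FAK, and these blots cannot tell me that. Genotoxic stress can turn on an internal promoter that produces FRNK, which has the same size and epitope as the supposed fragment. FAK can meanwhile disappear independently. Cleaved PARP only tells me that caspases were active. I could spend a year breeding an animal that still makes the band and still loses FAK.

Friday's proposal will therefore begin with a deciding experiment. I will give cisplatin to fibroblasts lacking full-length FAK, after checking that their upstream disruption spares the FRNK transcription unit. If the species still rises, it needs no parent, and our rationale for the mouse fails.

I will back this up with a verified QVD-OPh caspase block and RT-PCR for FRNK's unique first exon alongside FAK-only and shared regions. I will also watch whether the block rescues full-length FAK, since its loss needs its own explanation.

Real cleavage remains possible. If the band requires both FAK and caspases, I will map the site and then design the allele.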